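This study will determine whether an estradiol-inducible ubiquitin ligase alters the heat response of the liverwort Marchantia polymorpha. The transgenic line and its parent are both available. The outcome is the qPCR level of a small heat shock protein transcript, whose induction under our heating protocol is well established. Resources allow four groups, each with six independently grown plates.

Both lines will be heated together, with estradiol or vehicle. Parental groups take priority over unheated baselines because the transgenic line alone cannot separate ligase from inducer. In Arabidopsis lacking XVE, estradiol can reduce MEcPP-triggered unfolded protein response markers despite unchanged silencing and MEcPP. That evidence is limited, so our parental groups will test for anything similar here.

We will analyze Ct(reference) − Ct(marker) by two-way ANOVA. The ligase effect will be the genotype × estradiol interaction, meaning the transgenic estradiol-minus-vehicle difference less the parental difference, reported with its confidence interval.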